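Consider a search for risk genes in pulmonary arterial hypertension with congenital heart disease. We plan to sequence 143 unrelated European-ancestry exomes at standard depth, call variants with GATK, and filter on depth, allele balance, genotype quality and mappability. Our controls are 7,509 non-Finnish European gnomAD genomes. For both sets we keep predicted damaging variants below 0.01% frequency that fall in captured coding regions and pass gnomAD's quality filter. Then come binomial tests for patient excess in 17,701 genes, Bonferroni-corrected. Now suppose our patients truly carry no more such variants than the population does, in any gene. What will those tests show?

If I imagine this ending with a false risk gene despite clean quality metrics, I first suspect the comparison of our exomes with separately processed genomes. Different detection rates could shift every gene's count, so I need to know how big a shift would matter. The Bonferroni threshold is about 2.8 × 10⁻⁶. If a typical gene has roughly 0.2 expected qualifying variants among 143 patients, I need five or six to cross it. Even a very large gene expecting ten needs nearly three times that. With shared coding regions and these quality filters, I would expect a detection difference of roughly 10 to 20 percent, often favouring the more evenly covered genomes. That falls far short.

Working further back, I reach the frequency filter. If it relies on these same controls, a variant seen twice among their 15,018 alleles is removed, so controls are selected partly on their own counts while patients are not. That can modestly inflate the patient rate. But much of this variant class is so rare that it is barely affected, and I don't get the severalfold excess required.

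The failure a genome-wide check could miss is local, such as a recurrent exome artefact in one gene, or a gene with almost no control calls. Yet it would have to affect several unrelated patients while passing allele balance, genotype quality, mappability and gnomAD filters. That is possible but unlikely, and inspecting reads and control coverage for any hit would usually expose it.

I therefore expect no gene to reach Bonferroni significance. Most genes will have zero or one qualifying patient variant, and some, probably a few hundred, will reach nominal p below 0.05 by chance. Because counts are sparse and discrete, the p-values will pile up near one, and the quantile plot should lie near or below the diagonal.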